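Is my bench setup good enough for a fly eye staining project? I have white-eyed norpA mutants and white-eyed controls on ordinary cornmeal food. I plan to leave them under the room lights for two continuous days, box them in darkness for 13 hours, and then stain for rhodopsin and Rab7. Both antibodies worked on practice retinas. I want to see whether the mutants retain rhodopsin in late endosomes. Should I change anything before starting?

Your setup is suitable, so go ahead. Dim lighting becomes a concern when you are looking for early Arl8 changes in white-eyed flies with a mild crumbs allele. That assay uses 12-hour days at 2,100–2,500 lux, and weaker light may leave the genotypes looking alike.

You are measuring rhodopsin retention in norpA, for which room light on your schedule is sufficient. Brighter lamps would add a needless risk of damage. Process both genotypes together, confirm with phalloidin that the rhabdomeres are intact, and compare the rhodopsin remaining in Rab7-positive compartments.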